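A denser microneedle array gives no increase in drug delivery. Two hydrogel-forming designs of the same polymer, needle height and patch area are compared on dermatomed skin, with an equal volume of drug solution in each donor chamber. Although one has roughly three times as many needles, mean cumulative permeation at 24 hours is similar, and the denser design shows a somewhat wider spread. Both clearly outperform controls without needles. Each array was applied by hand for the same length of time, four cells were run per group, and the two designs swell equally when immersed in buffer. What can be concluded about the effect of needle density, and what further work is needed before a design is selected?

You can conclude that the denser design gave no detectable advantage under these conditions, but not that density has no effect. Four cells per group can miss a sizeable difference, and you don't yet know how many needles entered the skin. The wider spread is also weak evidence with so few cells.

There are three explanations worth considering:

- Incomplete insertion is my best bet. The same thumb force shared among three times as many needles gives each about a third as much, and close spacing makes skin flatten rather than puncture. Equal pressing time doesn't control force, and equal swelling in buffer says nothing about insertion.
- Something other than needle number may limit transport. If diffusion through the swollen baseplate or the dermis is the slow step, extra needles add little.
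- The 24 hour value may hide a difference in rate. Donor depletion or loss of sink conditions can bring different profiles to the same endpoint.

Start with the data you have. Compare early flux and lag time, calculate the percentage of dose delivered, and check that receiver concentrations stayed below about 10% of saturation.

Next, apply both designs to skin with a texture analyser or calibrated applicator, at around 10, 20 and 30 N for 30 seconds. Count punctures with methylene blue and measure depth by optical coherence tomography if available. Parafilm layers make a useful screen, but confirm the result in skin. Poorer insertion by the dense array supports the first explanation, while equally good insertion points towards a transport limit.

Then repeat permeation at a controlled, realistic force, with at least six cells per design and skin from three or more animals or donors, each shared across groups. Decide beforehand what difference would matter, confirm the arrays stay seated, and measure drug left in the array and skin. If any lift, as they can under liquid with only a loose weight, clamp a rigid open grid over them, on a thin spacer that leaves room to swell.

If delivery remains similar, choose the sparser design, which should be easier to insert reliably. Choose the denser one only if it shows a reproducible gain at a force users can achieve.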